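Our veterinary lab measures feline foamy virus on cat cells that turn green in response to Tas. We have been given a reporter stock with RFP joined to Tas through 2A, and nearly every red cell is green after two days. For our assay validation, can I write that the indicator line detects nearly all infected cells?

No. Both colors require Tas, so cells carrying silent or defective genomes can be missed by both. Repeat at low multiplicity with a constitutively driven RFP, and measure the red fraction f and its green share p. Collect 400/(f × p) cells for about 5% relative error in p. Provisionally allow for p near 0.1, meaning that the indicator could miss nine infected cells in ten. That guess has little support outside one human cell system, so report the value you measure in your cat cells.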